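Catheter pieces are implanted under rodent skin to test whether antibiotics kill biofilm. Left as intact tubes, they become plugged with host tissue, which probably shelters the bacteria and can make a good drug seem ineffective. The pieces are therefore slit open before inoculation.

A DNA-removal column should likewise clear DNA from sputum RNA, yet bacterial DNA persists, probably because sturdy bacteria survive the lysis buffer. Breaking them with ceramic beads beforehand lets the cleanup work. In each case, an apparently failing treatment seems never to have met much of its target.

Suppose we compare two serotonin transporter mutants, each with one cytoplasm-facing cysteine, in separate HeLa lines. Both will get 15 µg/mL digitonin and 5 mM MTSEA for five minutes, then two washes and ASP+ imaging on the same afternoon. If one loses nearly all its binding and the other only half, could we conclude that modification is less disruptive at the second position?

This comparison also passes through a barrier, and the least penetrable sample will tend to seem the least susceptible. The plasma membrane is our plugged tube or bacterial wall, with MTSEA as the treatment. The second line may simply contain more unmodified transporter, in which case we would invent a difference between positions. Cutting and beating are too crude here, since we need membranes that still bind ASP+.

Partial inhibition can reflect insufficient permeabilization even with millimolar, nominally permeant MTSEA. Before ranking the mutants, do the following for each line.

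1. Apply 1 µM to 5 mM MTSEA for five minutes at digitonin doses from zero to beyond 25 µg/mL.
2. Wash, image membrane binding with 10 µM ASP+, and subtract the signal remaining in 10 µM fluoxetine.
3. Normalize to reagent-free cells at each detergent dose, confirming that their binding survives.
4. Choose the lowest dose giving maximal inhibition, and check the parent construct there.
5. Report a partial effect only if further detergent and further reagent both add nothing.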